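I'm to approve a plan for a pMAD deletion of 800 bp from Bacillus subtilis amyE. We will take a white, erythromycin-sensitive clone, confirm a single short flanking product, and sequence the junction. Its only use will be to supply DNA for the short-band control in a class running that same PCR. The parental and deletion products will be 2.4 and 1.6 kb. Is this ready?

The usual concern would be telling the bands apart, but these sizes separate easily on 1% agarose.

I do notice that we are accepting a deletion on evidence from its own locus, which leaves other locations open. Some pMAD clones carry a displaced copy of the target, for unknown reasons. That misleads when someone relies on the gene being gone: an expressed copy could mask a phenotype, so knockouts need a PCR within the deleted sequence.

Our clone might carry such a copy too. But nobody will interpret its phenotype. Its DNA only has to give a 1.6 kb band with the flanking primers, and the plan tests exactly that. A copy invisible to that reaction in my hands is equally invisible in the class's.

I'll approve the plan as written.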